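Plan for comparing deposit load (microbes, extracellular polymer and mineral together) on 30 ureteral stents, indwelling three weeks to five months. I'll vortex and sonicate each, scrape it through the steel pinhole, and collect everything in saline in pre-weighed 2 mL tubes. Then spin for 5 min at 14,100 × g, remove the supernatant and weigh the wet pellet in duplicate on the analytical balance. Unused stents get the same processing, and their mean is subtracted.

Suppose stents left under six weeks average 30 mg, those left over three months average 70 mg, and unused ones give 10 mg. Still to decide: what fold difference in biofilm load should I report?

Your unused stents show that the procedure itself contributes about 10 mg, presumably scraped coating and retained saline. That background adds to both groups and compresses the raw ratio of 70 to 30, so it needs to come off before you divide. Doing so leaves 60 mg and 20 mg.

The main thing I would weigh is whether an unused stent gives the same background as one that has spent months in urine, since coating could wear away or be shielded by deposits. If the long-dwelling stents contributed no background at all, the ratio would be 70 to 20, or 3.5. If neither group did, it would be about 2.3. Erasing the difference would require the older stents to shed 40 mg more of their own material than the newer ones, four times the entire measured blank. That is unlikely, so this affects the precision of the ratio without threatening the finding.

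Wet mass also depends on composition, because mineral holds less water than extracellular polymer, and older deposits may be more mineralised. That would matter if you were inferring bacterial numbers or dry mass. You have defined load as microbes, polymer and mineral together, however, so wet pellet mass is a reasonable measure of it. With the same spin and draining throughout, a few microlitres of leftover saline amounts to a few milligrams, which is small beside the 40 mg gap and is largely covered by the blank.

I would report about a threefold higher load on stents left over three months than on those left under six weeks, calculated as (70 − 10)/(30 − 10). Describe it as blank-corrected wet mass of recovered deposit, 60 mg versus 20 mg per stent, and give the 10 mg blank alongside it.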